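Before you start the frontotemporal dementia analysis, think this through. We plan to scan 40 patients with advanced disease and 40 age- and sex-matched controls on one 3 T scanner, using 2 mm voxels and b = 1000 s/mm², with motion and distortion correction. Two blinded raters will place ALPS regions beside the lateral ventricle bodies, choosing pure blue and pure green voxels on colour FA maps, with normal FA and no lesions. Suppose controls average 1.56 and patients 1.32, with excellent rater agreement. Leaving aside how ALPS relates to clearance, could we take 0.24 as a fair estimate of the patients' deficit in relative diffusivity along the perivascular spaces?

I need to work out what would make this ratio specific to perivascular spaces. ALPS divides left-right diffusivity in the projection and association regions by diffusivity along the other axis perpendicular to each tract. The medullary veins run left-right, so any excess is credited to the spaces around them. That requires the tissue itself to diffuse equally in both transverse directions, or at least to have the same asymmetry in both groups.

I can largely set aside scanner differences, motion and rater bias, given the design. Tract rotation from enlarged ventricles is more plausible, but choosing pure blue and green voxels limits it. Lesion exclusion and normal FA also remove gross damage.

However, colour tells me only where the principal eigenvector points. With that aligned, ALPS essentially depends on the second and third eigenvalues and their orientation. A pure blue voxel can still contain a minority of left-right callosal fibres, or axons fanning more in one plane than another. Both raise the index without any perivascular contribution, and advanced frontotemporal dementia can degrade those fibre populations unequally.

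Would normal FA protect me? Taking illustrative eigenvalues of 1.40, 0.61 and 0.39, in units of 10⁻³ mm²/s, I get a transverse ratio of 1.56. Changing the last two to 0.57 and 0.43 gives about 1.32, with identical mean diffusivity and FA falling only from about 0.58 to 0.57. The entire difference could therefore pass through the selection rules unnoticed. Perivascular fluid occupies only a small fraction of a 2 mm voxel, and a single tensor at b = 1000 cannot separate it from fibre geometry.

I would not take 0.24 as the perivascular deficit, because altered axonal architecture could account for much or all of it. I would report it as a difference in ALPS index, reflecting transverse diffusion asymmetry. If the perivascular claim is essential, I would change the acquisition before scanning to include multiple shells, so that crossing and dispersion can be modelled.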